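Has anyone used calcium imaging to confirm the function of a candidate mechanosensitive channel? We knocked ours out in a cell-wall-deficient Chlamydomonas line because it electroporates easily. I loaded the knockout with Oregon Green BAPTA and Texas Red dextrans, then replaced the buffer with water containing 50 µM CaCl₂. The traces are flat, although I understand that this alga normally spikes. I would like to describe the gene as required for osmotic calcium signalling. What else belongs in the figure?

That description could credit your knockout with a silence already present in its parent. Wall-deficient Chlamydomonas can lack hypo-osmotic Ca²⁺ spikes without any channel being deliberately disrupted. This rests on limited evidence, and the wall itself is not the proven cause, so check your own background.

Image the unedited parent, the knockout and a walled wild type in the same session. Keep your near-water stimulus, switch quickly, and collect 3-5 frames per second. Lightly smooth each green/red ratio and divide it by an asymmetric least squares baseline. Score values above 1.03 lasting at least two consecutive frames, checking unstimulated traces for false events. Expect half or more of the walled cells to spike.

If the parent is flat too, this background cannot answer your question. Cross or remake the knockout in a walled strain, then compare it with matched wild-type and complemented lines.

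You can check the dye in flat wall-deficient cells with 120 mM NaCl. They can be more responsive to salt than walled cells, however, so a salt spike does not establish that they can sense dilution.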